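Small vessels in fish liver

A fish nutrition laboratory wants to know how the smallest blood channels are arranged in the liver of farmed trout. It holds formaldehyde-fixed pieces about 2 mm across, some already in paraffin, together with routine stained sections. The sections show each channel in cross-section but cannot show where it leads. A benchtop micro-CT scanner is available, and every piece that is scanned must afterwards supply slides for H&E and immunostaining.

Begin with a pilot in unstained paraffin. A quick scan of a whole block is likely to disappoint, because tissue and wax differ little in density and laboratory sources have low flux and coherence. Punch a narrow core, scan for many hours, correct for drift and apply phase retrieval. Together these measures can reveal cellular detail. Results vary among laboratories, however, and liver can be difficult, so compare your slices with stained sections of the same core. If you can follow the sinusoids, keep to wax.

If contrast is inadequate, freeze-dry the fixed tissue. With air in its spaces, the density step at a protein boundary roughly triples, from 0.45 to 1.35 g/cm³. Eosin is unnecessary, and heavy staining limits later analyses.

Settle acid concentration, timings and scan settings on spare pieces, and confirm that the dryer tolerates ethanol. Then proceed in order.

1. Measure the formaldehyde-fixed piece and acidify it with acetic acid.
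2. Wash it in phosphate-buffered saline, then in ultrapure water to remove salts.
3. Dehydrate it in ethanol, snap-freeze it and lyophilise to constant mass.
4. Measure it again and look for cracks and ice damage.
5. Mount it rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of the pores.
6. Scan it dry, with several voxels across a sinusoid. Voxel size equals effective detector pixel size × R1/(R1 + R2), where R1 is the source-to-sample distance and R2 is the sample-to-detector distance.
7. Rehydrate, embed in paraffin, section and stain. Align slides to the volume by their vessels, allowing for deformation.

Dried liver may retain only about 30% of its volume, or two-thirds of its length, although its architecture is largely preserved. H&E and some immunostains still work. The evidence is limited and comes from human liver, so validate trout morphology, dimensions and every antibody against an adjacent, conventionally processed piece.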